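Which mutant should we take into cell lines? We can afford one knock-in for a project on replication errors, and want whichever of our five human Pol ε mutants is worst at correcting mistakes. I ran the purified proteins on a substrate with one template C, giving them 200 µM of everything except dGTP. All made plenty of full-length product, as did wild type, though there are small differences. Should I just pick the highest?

Best answer: Re-rank them before spending the money. Even intact Pol ε readily slips past C, mostly inserting A, at about the exonuclease-dead level, so your small differences say little about proofreading. Switch to a unique template A, G or T and drop its partner nucleotide. Use activity-matched proteins, 200 µM remaining dNTPs and DNA in several-hundredfold excess, then compare 100 × full-length / (full-length + stalled). Labs have had mixed results, so confirm that an exonuclease-dead control clearly exceeds wild type. Choose from that ranking, then measure mutation rates in the cells.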